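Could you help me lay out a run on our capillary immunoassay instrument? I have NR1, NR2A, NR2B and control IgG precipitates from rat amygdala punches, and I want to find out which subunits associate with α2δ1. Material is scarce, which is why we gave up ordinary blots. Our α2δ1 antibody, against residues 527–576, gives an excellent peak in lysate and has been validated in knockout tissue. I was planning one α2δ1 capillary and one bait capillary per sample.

Budget for two more capillaries per sample. Your antibody may recognize the α2δ1 bound to one subunit yet miss that bound to another, making a shared association look specific to NR2A. Capillaries depend on epitope recognition just as membranes do, and knockout validation does not show that every form is detected.

1. Divide each reduced eluate among an α2 N-terminal antibody as the main probe, a δ1 antibody as confirmation, and your present antibody as a supplement. Keep the bait capillary.
2. Include input and IgG precipitate for each probe, and establish its linear range.
3. Choose separation ranges covering both large α2 and small δ1. Locate their peaks using lysate, because glycoproteins can size differently in capillaries.
4. Accept an association when N-terminal and δ1 peak areas reproducibly exceed IgG. A negative requires good bait recovery and all three probes at background.

Support for this effect is limited, and sugars are only its suspected cause. To check your samples, divide internal by N-terminal peak area. Differences between baits that persist at matched N-terminal loading suggest unequal recognition.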